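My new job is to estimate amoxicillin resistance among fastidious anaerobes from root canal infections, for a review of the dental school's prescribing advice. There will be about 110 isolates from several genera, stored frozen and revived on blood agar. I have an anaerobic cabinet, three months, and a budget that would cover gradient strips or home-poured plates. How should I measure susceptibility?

Strips would be easiest, but I would be using a proxy to support a reassuring claim, namely that most isolates lack resistance. Where a proxy's mistakes run mainly one way, they accumulate instead of cancelling, and nothing in its own output gives them away. If my readings ran low, resistant isolates would be counted as susceptible, and the school might keep its advice on false grounds.

With penicillin, I know this can happen. Strips can understate its minimum inhibitory concentration (MIC) in fastidious anaerobes and Capnocytophaga, so a resistance rate obtained that way is probably too small. Amoxicillin is a close relative, but the cause is unknown and other drugs don't all behave alike. I have grounds for a check, and no more than that.

I will use strips for early results and run agar dilution on the whole collection, susceptible isolates included. That means doubling dilutions in Brucella agar with 5% sheep blood, hemin and vitamin K, about 100,000 colony-forming units per spot, reference strains, and 48 hours in the cabinet. Trustworthy strips should put at least 90% of MICs within one dilution of the reference and miss at most 3% of the reference-resistant isolates. The review will get the agar dilution rate.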